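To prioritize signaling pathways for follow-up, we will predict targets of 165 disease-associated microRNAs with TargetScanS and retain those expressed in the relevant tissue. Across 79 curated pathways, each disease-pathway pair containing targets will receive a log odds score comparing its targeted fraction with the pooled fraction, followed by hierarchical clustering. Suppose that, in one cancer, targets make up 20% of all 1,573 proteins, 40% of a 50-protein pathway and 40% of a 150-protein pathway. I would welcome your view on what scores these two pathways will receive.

The score compares the targeted fraction within a pathway with the pooled fraction. The smaller pathway has 20 targets among 50 proteins, the larger has 60 among 150, and the pool has about 315 among 1,573. Both pathways are therefore targeted at twice the background rate.

One possible concern is that pathway size could drive the ranking, since larger pathways collect more targets. That would affect raw counts or significance values, but here each count is divided by pathway size, which cancels. Size could enter slightly if each pathway were removed from its own background, leaving background fractions of about 19.4% and 17.9%. The stated method uses one pooled background, so even that small difference does not arise.

Size does affect precision. Under simple random sampling at a 20% rate, the targeted fraction has a standard deviation of roughly 5.7 percentage points for 50 proteins and 3.3 points for 150. The observed excess of 20 points is thus about 3.5 and 6 standard deviations, respectively. The larger pathway offers stronger evidence, but neither estimate rests on a handful of proteins, and this difference does not enter the score.

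The two pathways will receive the same positive score. With the usual enrichment form, the logarithm of the pathway fraction divided by the pooled fraction, each gets log2(0.40/0.20) = 1, or 0.69 in natural logarithms. If literal odds are used, the ratio is (0.40/0.60)/(0.20/0.80) = 2.67, giving each 1.42 in base two or 0.98 in natural logarithms. They will tie in this cancer, although whether they cluster together also depends on their scores in the other diseases.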